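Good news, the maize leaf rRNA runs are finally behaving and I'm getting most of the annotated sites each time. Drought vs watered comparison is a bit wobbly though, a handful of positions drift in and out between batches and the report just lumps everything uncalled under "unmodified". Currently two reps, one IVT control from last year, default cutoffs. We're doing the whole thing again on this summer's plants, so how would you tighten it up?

I'd add replicates and stop reporting uncalled sites as unmodified. Your drifting positions are probably just hovering around a coverage or calling cutoff, which you can check now by plotting their modified fraction and depth by batch.

1. Report sites as modified, below detection with adequate coverage, or insufficient data, keeping the fraction and depth alongside. Treat a missing drought call as a candidate loss only if that site is well covered and reliably called in watered plants, since sites with the same modification can differ in detectability. That may not hold for your pipeline, so check each against your watered and IVT runs.
2. Grow at least four biological replicates per treatment. Harvest the same leaf and region at the same time of day, and record relative water content.
3. Balance drought and watered samples across every extraction and run, and include an aliquot of one pooled RNA each time to measure batch noise.
4. Run the IVT again with this summer's chemistry, and analyse everything with one basecaller and model version. Last year's is fine if those match.
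5. Fix cutoffs beforehand. I'd start with 200 reads per site, ideally 1,000, and a signal clearly above that position's IVT background.
6. Compare modified fractions using a beta-binomial model with batch included and FDR correction, treating plants as the replicates. Look for shifts of about ten percentage points or more that exceed the pooled control's variation.

Map cytosolic, chloroplast and mitochondrial rRNAs together but assess depth separately, since drought can shift their proportions. Freeze spare tissue so you can confirm the best hits by bisulfite sequencing for pseudouridine or RiboMeth-seq for 2'-O-methylation.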